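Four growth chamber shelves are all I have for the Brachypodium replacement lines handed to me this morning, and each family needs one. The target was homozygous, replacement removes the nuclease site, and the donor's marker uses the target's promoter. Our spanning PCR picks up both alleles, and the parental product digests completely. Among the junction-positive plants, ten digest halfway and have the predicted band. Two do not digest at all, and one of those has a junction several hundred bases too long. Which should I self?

Both undigested plants get shelves. Having lost both sites, they probably experienced the intense early cutting that makes replacement heritable. The long junction stays in because one side of a real replacement may have been sealed by end joining.

The ten apparent heterozygotes tempt me, but this donor can recombine to make their junction and land elsewhere, and changes in a leaf may never reach seed. They get only the two spare shelves. Resistance could just be mutation, and the ranking is thinly supported, so I will check twelve offspring per plant.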